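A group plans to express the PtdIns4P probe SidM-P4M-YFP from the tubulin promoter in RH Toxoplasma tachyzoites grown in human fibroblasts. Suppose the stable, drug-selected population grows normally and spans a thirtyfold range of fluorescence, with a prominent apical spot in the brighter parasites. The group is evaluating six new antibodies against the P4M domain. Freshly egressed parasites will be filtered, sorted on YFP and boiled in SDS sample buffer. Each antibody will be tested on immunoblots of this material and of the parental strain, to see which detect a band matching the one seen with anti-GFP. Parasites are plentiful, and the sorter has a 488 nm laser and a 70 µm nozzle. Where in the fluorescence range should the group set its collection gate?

The sorted parasites are going straight into boiling SDS, and the question is whether each antibody recognises the fusion protein on a blot. What the sample must supply, then, is enough P4M to give a clear band. YFP and P4M belong to one polypeptide, so brighter parasites should generally supply more.

The apical spot deserves a moment. It might be a real lipid pool that is easier to see in bright cells, or it might reflect excess probe accumulating or disturbing the lipid. For a localisation experiment, that uncertainty could favour dim parasites. Here the membranes are dissolved and the protein is unfolded, so its former position should not affect recognition. Normal growth also gives little reason to expect badly damaged material.

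Next, imagine the sorted lane beside the parental one. Drug selection, sorting and heavy expression could change the amounts of other proteins, and the lanes may carry different amounts of fibroblast debris. To fool us, however, a cross-reacting protein would have to be missing from the parental lane and also migrate with the anti-GFP band. That is an unlikely coincidence, and a dimmer gate would do little to prevent it.

High expression might produce some breakdown fragments, but anti-GFP shows where the intact fusion runs. It might also let a weak antibody pass, yet the stated aim is detection, and a strong lysate can always be diluted. Too little antigen could make the group discard a useful antibody. The laser excites YFP adequately, tachyzoites fit easily through the nozzle, and plentiful parasites make a selective gate affordable.

I would collect the bright end, roughly the top quarter of the YFP-positive population, including parasites with the apical spot. Gate on single parasites by scatter so that clumps do not pass as bright cells, and load equal parasite numbers in the sorted and parental lanes. I am quite confident this suits the antibody comparison.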